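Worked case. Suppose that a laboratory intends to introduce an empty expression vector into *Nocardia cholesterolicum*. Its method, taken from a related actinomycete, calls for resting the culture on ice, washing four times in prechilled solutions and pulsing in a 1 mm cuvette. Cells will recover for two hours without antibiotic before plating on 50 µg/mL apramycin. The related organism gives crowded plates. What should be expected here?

Selecting before resistance has been expressed is a common concern, but two hours of recovery is adequate for this organism. The weaker link is the forecast itself, which supposes that two species will be in the same physical state after the same handling. If one forms aggregates, many of its cells are probably sheltered, and equal biomass no longer means equal opportunity for treatment.

Cold washing can have just this effect on *N. cholesterolicum*. The clumps probably limit contact with the vector and receive the pulse irregularly. Nearly empty plates would be unsurprising, and a sound vector might be needlessly rebuilt.

For this species, room temperature is the better starting point, giving less clumping and substantially more transformants. Because the evidence is confined to one strain, no multiplier can be quoted, and modest yields should still be expected. Omit the rest on ice and harvest at 15 °C. Wash a 100 mL culture three times in deionized water and once in 10% glycerol, using about 50 mL each time at room temperature. Watch for persistent clumps, and reserve the ice for the final 0.75 mL suspension, which is used at once.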